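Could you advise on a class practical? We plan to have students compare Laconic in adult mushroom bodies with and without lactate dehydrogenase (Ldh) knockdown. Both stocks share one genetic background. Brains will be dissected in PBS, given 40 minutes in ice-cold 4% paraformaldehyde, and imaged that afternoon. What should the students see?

Strain differences would be most people's worry, but your matched backgrounds take care of that.

More interesting is that you kill the tissue before measuring something we associate with life. Detection often needs only one sturdy remnant, which can outlast everything around it. The exon junction complex, for instance, clamps onto RNA so firmly that it stays through a detergent wash that strips looser proteins away.

Your remnant is the sensor, whose conformation fixation possibly preserves. Predicting identical slides because lactate leaks out would underestimate what they hold, and might make you cancel a workable class.

Laconic still reports relative resting differences after 30 to 45 minutes of this cold fixation, so students needn't image live. Have them calculate YFP/CFP separately for each lobe, with one value per brain. Include brains bathed in 40 mM lactate or PBS before fixing, and check that lactate lowers the ratio. With knockdown, expect unchanged α lobes and a higher ratio in the γ lobes. That means less lactate, suggesting that γ neurons use Ldh to maintain their resting pool.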